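A treatment can only act on what it can get at, so enclosed material tends to escape it. I've been reading about RNA from sputum, where bacterial DNA survives a column designed to remove it. The buffer breaks human cells but probably leaves tough bacteria whole. Beating the sample with small ceramic beads first lets the column do its job.

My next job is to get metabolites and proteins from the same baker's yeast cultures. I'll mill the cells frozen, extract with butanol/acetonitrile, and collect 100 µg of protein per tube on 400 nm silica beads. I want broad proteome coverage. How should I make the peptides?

I too will be treating packed material, whose interior could go untouched. Milling deals with the cell walls, but the solvent then creates aggregates, which may shield protein from trypsin and shorten my list. More milling beforehand wouldn't help with that.

The remedy has to come from experience with cultured cells. There, rapid trypsin at 60 °C finds about a quarter more proteins than standard trypsin overnight at room temperature, although the latter misses fewer cleavages. I'll start with heat-stable enzyme at 1:10 in 100 µL of rapid buffer, shaking at 60 °C for 40 minutes. Since yeast could differ, I'll run four replicates against four overnight digests, and let identifications and coverage outrank the cleavage score.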